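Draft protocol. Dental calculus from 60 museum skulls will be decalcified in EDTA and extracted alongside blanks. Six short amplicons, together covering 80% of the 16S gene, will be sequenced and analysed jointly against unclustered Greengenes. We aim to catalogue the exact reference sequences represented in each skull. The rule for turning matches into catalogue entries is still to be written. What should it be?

Comments. The catalogue promises complete identities from incomplete observations. Where a reference contains many nearly interchangeable records, a perfect match is often shared, since a lone neighbour differing at an unobserved position fits equally well.

Here a fifth of the gene is unobserved. Listing top hits would present arbitrary choices as identifications, and could suggest differences between skulls that the reads don't support.

Expect only about 40% of database entries to be unique with six regions, even without errors, compared with about 20% for V4. Combining regions makes the groups much smaller, but most entries remain in one. The rate among oral bacteria may differ, so build the rule from a direct count:

1. Take distinct sequences, expanding those with up to three ambiguous bases and discarding those with more.
2. Run in silico PCR on them all, allowing two mismatches per primer, and retain only sequenced bases, excluding primers.
3. Group entries matching across all regions, treating failed amplification as a separate state.
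4. Catalogue a single accession only when it is alone in its group. Otherwise list the whole group.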